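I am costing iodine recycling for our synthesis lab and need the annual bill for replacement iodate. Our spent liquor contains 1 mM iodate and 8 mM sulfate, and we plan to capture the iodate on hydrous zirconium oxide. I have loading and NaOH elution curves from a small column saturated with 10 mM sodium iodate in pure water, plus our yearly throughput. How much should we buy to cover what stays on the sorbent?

The usual calculation multiplies annual capture by your unrecovered fraction, but that probably inflates the bill. Iodate resists stripping after concentrated, pure loading, whereas dilute loading with sulfate leaves little behind, possibly because sulfate occupies the sites responsible.

Saturate fresh sorbent with your actual liquor, taking bound iodate as total input minus total outflow. Rinse, strip fully with 0.1 M NaOH, and calculate R as released divided by bound. Recondition with 0.1 M HCl and repeat several times. Budget annual capture times (1 − R) using later cycles, and count first-cycle losses separately. Expect R near one, with lower capacity.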